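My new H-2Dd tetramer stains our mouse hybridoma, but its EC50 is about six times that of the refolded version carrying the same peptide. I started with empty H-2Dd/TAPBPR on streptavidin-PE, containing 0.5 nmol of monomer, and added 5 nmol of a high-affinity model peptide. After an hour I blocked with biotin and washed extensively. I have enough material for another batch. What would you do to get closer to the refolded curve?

Leave the next batch with peptide overnight at 4 °C. Your 5 nmol is already the right tenfold excess, but chaperoned H-2Dd loads slowly despite high peptide affinity. Your tetramer probably still carries TAPBPR, which a filter cannot separate from the MHC it is bound to.

In the morning, block for an hour at room temperature with tenfold excess biotin. Pass about 1,000 volumes of PBS through a 100 kDa concentrator to wash it, then run the old batch, the new batch and a no-peptide control on SDS-PAGE. You want the 45–50 kDa TAPBPR band to be missing from the new lane. Should it persist, test that your peptide stock binds and allow more time before rewashing.

Once it is gone, repeat the whole titration with refolded and irrelevant-peptide controls. Expect the EC50 to improve roughly 2.5-fold, although that estimate is thinly supported for other peptides. A remaining two- to threefold gap from refolded tetramer would be unsurprising, and staining should still be good at 1 µg/mL.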